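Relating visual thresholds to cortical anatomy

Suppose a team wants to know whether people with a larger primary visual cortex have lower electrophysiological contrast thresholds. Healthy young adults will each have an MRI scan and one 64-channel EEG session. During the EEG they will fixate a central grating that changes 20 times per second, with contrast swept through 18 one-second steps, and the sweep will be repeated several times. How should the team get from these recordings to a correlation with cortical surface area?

Random error in a threshold tends to pull its correlation with anything else toward zero. The anatomical question therefore depends on measuring each person repeatably, and here the choice of reference deserves the most attention. Although the whole-head average is conventional, a small occipital reference gives higher z-scores and thresholds that agree better within a session.

Begin by repairing bad channels. Then, at every time point, calculate

R = (O1 + O2 + Oz + POz + Iz)/5

and subtract R from each channel. It can seem wasteful to include Oz, where the response is concentrated. However, Oz − R equals 0.8 × (Oz − mean of the other four), and a constant multiplier has no effect on a z-score. The benefit likely arises because the subtraction takes away a greater share of noise than of response. Never combine the five resulting waveforms into a regional average, as their sum is exactly zero.

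Next, collect the one-second epochs belonging to each contrast step and average them in the time domain. Take the Fourier amplitude spectrum of that average, which has bins 1 Hz apart. The response lies at 20 Hz. Skip 19 and 21 Hz, and estimate noise from the twelve bins at 13–18 and 22–27 Hz:

z = (amplitude at 20 Hz − noise mean)/noise standard deviation.

For each participant, select the electrode whose mean z is greatest over the nine highest contrasts. Follow its scores from high contrast to low. The threshold is the last nonsignificant step for which at least three of the four steps before it exceed z = 2.33.

These thresholds indicate poorer sensitivity than behavioral thresholds for static gratings and follow them only weakly, so describe the outcome as an EEG threshold. Finally, correlate the occipitally referenced thresholds with cortical surface area, using one value per participant.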